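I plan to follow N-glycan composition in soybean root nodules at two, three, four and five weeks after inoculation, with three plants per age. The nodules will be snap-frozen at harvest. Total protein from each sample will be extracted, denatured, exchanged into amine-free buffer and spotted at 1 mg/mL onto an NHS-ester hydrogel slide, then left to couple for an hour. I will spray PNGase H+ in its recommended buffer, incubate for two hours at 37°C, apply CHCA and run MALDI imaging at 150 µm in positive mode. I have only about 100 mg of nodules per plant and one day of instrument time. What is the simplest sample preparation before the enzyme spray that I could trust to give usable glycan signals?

Let's start with what lands on the slide. Nodule extract carries sugars, phenolics, free amines and probably plant and rhizobial glucans along with the protein. Could amines or ureides spoil the coupling? Our buffer exchange should remove those small molecules, so they don't justify another cleanup. Larger carbohydrates and some detergent, however, can stay with the protein.

After an hour, some protein is covalently attached, while everything else is simply sitting in the spot. As written, nothing removes it. Salts and residual denaturant could hinder the enzyme and suppress ionization, and hexose oligomers could crowd the glycan spectrum. Because the protein is anchored, we can wash these away with little loss of bound material.

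Would we need precipitation or glycopeptide enrichment as well? Both risk losses from our 100 mg and mostly duplicate what washing achieves. Nor should we need to worry about plant core α1,3-fucose, which blocks PNGase F but is accepted by PNGase H+.

The enzyme's own buffer arrives after the wash, though, and stays under the CHCA. It has to be acidic for activity, but if it contains much nonvolatile salt, it could suppress signals even from clean spots. The released glycans are no longer anchored, so we cannot rinse at that stage.

I would therefore keep the extraction and exchange, couple in a humid chamber, and add a slide wash. We would quench with ethanolamine, rinse three times in PBS, rinse thoroughly in ultrapure water and dry before spraying, then digest under humidity.

I expect usable oligomannose and xylosylated, fucosylated glycans, mainly as sodium adducts. I am fairly confident about the abundant species and less so about minor ones. Our one precaution should be to run horseradish peroxidase and pooled nodule spots through the exact procedure on a test slide, reading them first while the real slide is still unsprayed.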